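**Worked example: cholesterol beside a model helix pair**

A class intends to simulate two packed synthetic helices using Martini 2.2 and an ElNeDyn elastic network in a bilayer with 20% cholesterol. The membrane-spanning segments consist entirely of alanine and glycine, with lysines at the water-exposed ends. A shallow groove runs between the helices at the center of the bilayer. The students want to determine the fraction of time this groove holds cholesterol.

Occupancy needs extra care when a bulky side chain can reorient beside the site. This happens in monoamine transporters simulated with the same model, where a tyrosine swings into the membrane and cholesterol binding changes considerably.

This groove, however, is surrounded only by alanine and glycine. Martini 2.2 represents each as a single backbone bead, so there is no side chain to swing, whatever drives the movement in transporters. Use the elastic network alone. Define a contact cutoff, divide the number of cholesterol-bound frames by the total after equilibration, and report that fraction even if it is small.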